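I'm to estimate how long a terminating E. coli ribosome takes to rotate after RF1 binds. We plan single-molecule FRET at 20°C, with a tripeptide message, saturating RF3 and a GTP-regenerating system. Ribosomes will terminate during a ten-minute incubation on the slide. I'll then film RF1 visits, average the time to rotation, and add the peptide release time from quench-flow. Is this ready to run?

Running out of GTP would be the usual worry, but the regenerating system covers that. What bothers me is that I'd be describing a first passage by watching repeats. Anything a machine has to do only once is over before the repeats begin, and adding back the one difference I know about won't restore any others.

Here the first passage happens during the incubation, with the camera off. Every visit I film will be RF1 rebinding a peptide-free ribosome. My sum would come to a few seconds at most, and I'd report a wait at least ten times too short.

That size can't be reasoned out; it's a fact about these ribosomes. After real termination they go through a slow activation step before rotating, about 30 s at 20°C with a very short peptide, and rebound ribosomes skip it. Its cause is unknown. Hydrolysis and peptide departure take only about 0.5 s, and saturating RF3 doesn't remove the delay.

So the plan needs changing. I'll start with ribosomes still carrying peptidyl-tRNA and deliver RF1 with the camera running, recording for six minutes at 10 frames per second. I want dye lifetimes near 300 s and a steady stage temperature. I'll leave out ribosome recycling factor so that RF1 can return, analyze first and later bindings separately, and report only the first as termination.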